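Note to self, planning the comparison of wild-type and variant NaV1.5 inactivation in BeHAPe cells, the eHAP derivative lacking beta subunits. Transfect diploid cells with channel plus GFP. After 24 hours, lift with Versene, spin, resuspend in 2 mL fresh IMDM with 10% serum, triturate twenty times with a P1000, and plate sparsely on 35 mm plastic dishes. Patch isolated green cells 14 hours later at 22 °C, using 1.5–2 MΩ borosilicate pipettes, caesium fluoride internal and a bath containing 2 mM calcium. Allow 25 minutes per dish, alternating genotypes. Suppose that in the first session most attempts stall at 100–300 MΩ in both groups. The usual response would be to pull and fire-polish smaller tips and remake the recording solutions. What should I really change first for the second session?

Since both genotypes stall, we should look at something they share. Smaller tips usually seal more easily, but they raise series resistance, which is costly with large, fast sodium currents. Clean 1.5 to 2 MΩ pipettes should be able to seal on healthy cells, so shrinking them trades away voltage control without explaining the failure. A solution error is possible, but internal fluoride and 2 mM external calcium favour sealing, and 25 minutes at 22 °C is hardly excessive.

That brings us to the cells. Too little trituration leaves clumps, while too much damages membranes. Can we get single cells without relying on that compromise? Our twenty passes serve only to separate them, and a mesh with pores about one cell wide could do most of that job in one pass. Since both genotypes receive the same rough handling, this is a reasonable place to intervene, although the stalled seals do not prove it is responsible.

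Nothing in the plan would make us suspect the medium as well. It took experiments on this line, so far limited, to find that fresh medium, like shear, makes BeHAPe membranes bleb and resist sealing, whereas conditioned medium helps keep them smooth. We cannot count on a night in fresh medium to put that right.

For the second session, let's lift with Versene the day before, wash and resuspend in conditioned medium, pass the cells through a 10 µm nylon mesh and pipette as little as possible. The medium comes from a culture held for a week beyond confluence and is filtered at 0.22 µm, so we should start it now. We keep the pipettes and solutions, and stay within about 30 minutes in bath. A look at the membranes before patching will tell us whether we have obtained smooth cells. The remedy is partial and specific to this line.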